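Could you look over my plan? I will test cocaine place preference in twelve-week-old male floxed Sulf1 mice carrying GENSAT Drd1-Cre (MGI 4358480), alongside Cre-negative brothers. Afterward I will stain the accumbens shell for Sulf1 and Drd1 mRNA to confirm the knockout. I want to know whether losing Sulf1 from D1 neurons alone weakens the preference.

Add a Drd2 probe. With this line and allele, Sulf1 signal drops below threshold in most D2 neurons of the adult male shell, as well as most D1 neurons. Scoring only Drd1-positive cells would make the knockout look successful while missing that loss.

Stain for the deleted exons and both markers in one batch, using three conditional, three Cre-negative and three germline-null males. Set the cutoff from controls and nulls, improving the assay if they overlap. Score both populations blind. The evidence rests on one weak probe, so compare dots per cell as well as positive fractions.

Cre might act in future D2 neurons during development, or those neurons might turn down an intact gene. Neither explanation is established. To separate deletion from downregulation, quantify excision in sorted D2-only cells, allowing for slight D1 contamination, and check tail DNA for germline deletion.

Run the behavior as planned, since it can still show that Sulf1 is needed. Unless D1 cells match nulls and D2 cells match controls, leave "D1 neurons alone" out of your conclusion.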